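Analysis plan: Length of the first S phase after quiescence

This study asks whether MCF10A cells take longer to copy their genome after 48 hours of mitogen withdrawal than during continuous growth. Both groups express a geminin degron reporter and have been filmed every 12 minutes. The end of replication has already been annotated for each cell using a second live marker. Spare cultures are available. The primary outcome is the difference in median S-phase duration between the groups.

Measuring from the geminin rise to the end of replication would add about an hour to the released group alone, exaggerating any lengthening of S phase. The rise signals APC/C-Cdh1 inactivation, which roughly matches the start of synthesis during continuous growth but precedes detectable EdU in the first cycle after starvation. Since the error affects only one group, it survives subtraction. We will therefore establish a start time separately for each group.

1. Onset, t0, will come from fitting F(t) = a + b·t + c·max(0, t − t0) around the beginning of the sustained increase. Calibration and study movies will share this detector, because the offset depends on it.
2. Spare released and cycling cultures will be filmed in parallel, exposed to EdU for 10–15 minutes while many cells are entering S phase, fixed immediately, and registered to their tracks.
3. Cells will be binned by the interval between onset and fixation, using 20–30 minute bins with a target of over 50 cells each.
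4. Each group's offset, d, will be the interval at which median EdU becomes persistently higher than in reporter-low G1 cells. We will check for agreement between replicates and a cycling value near zero.
5. Entry after release will be t0 + d − release time. In both groups, duration will be replication end time − (t0 + d).

We will report the corrected difference alongside the uncorrected intervals, calling the latter time from APC/C-Cdh1 inactivation to replication end. A real difference may well remain after correction.

Should calibration fail, we will assume one hour for released cells and zero for cycling cells, and disclose that the hour is provisional and thinly supported. Only first cycles will count toward the released group.

Single-cell EdU will be displayed on a log scale to reveal early starters hidden by medians. Durations will be described as population estimates of detectable synthesis, since very slow initial replication may be missed.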